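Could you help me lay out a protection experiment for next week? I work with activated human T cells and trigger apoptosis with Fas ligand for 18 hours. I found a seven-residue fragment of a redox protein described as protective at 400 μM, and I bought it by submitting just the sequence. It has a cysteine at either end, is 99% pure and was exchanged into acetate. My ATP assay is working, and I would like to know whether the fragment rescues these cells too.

Reorder the fragment N-acetylated and C-amidated, unless your certificate already shows Ac- and -NH2. Check the paper's methods too, since caps often disappear from abbreviated names. A sequence-only order normally has free ends, and with terminal cysteines I would expect damage instead of rescue at 400 μM. Purity and acetate exchange do not change those ends.

When the capped material arrives, reduce it for 30 minutes at 37°C with at least one dithiothreitol per disulfide. Verify free thiols by Ellman's assay, accounting for the reductant, and match carryover in every control.

Devote your first plate to peptide alone, spanning 10 to 600 μM for 18 hours in your usual medium and density. Run your present lot beside it, because the evidence for harm is sparse. Viability is 100 × (treated − blank)/(untreated − blank), and you need about 90% or better.

On the second plate, give tolerated doses simultaneously with Fas ligand, including a capped serine analog to assess thiol dependence. Claim rescue only if ATP and a membrane-integrity stain agree.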